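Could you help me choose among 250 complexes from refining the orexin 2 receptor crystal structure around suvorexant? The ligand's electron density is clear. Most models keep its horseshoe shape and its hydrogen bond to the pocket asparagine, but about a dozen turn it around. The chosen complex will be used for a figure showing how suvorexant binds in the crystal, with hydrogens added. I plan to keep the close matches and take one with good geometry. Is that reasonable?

Refinement samples many ligand and side-chain arrangements, so a few turned poses are normal. They deserve testing when the emptied pocket will be used to screen other compounds, because pose fidelity does not reliably predict screening performance. Your model will illustrate suvorexant's own observed binding, so agreement with the crystal is the right criterion. Go ahead as planned. Superpose the receptors, keep complexes with low ligand RMSD and the observed hydrogen bond, and choose one with sound geometry and no clashes. Check it against the density before drawing the figure.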